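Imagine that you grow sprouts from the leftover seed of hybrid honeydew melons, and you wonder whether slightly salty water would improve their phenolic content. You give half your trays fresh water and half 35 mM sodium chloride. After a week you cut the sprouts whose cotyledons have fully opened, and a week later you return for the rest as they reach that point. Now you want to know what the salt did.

Your two cuttings exist because seeds in one lot develop at different speeds. Fast and slow sprouts can differ in phenolics more than salted and unsalted ones do, and salt may raise a compound in only one group. Mix them, and you confuse changes in chemistry with changes in their proportions. So extract each tray's cuttings separately. For each compound, fit salt, cohort and their interaction, with tray as a random effect, and judge salt within each cohort. The evidence is still sparse, so look at whether your own cohorts differ.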